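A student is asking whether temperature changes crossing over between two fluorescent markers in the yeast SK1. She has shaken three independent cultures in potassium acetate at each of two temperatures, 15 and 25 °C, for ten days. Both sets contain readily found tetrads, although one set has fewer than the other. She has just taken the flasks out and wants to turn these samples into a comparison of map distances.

**1. Does she need to repeat the sporulation by another method?**

No. Liquid culture becomes misleading near a strain's upper temperature limit, where it may yield almost no asci although acetate agar would yield plenty. For SK1, that concern arises around 37 °C. Her warmest condition is 25 °C, far below that limit, and plates offer no clear advantage at 15 °C. Both groups were handled alike and both contain tetrads, so she should score the flasks she has.

**2. How should she check that the material is sufficient?**

She should mix each culture, take a sample, and count at least 200 cells twice, completing her scoring within three days. Sporulation efficiency equals the number of asci divided by asci plus unsporulated cells. Four-spored asci need their own tally, because incomplete asci can become commoner away from the optimal temperature.

The number of cells to screen is the desired number of tetrads divided by their fraction of all cells. If she wanted 500 and the fraction were one quarter, she would examine about 2,000 cells. She should also dissect about 24 tetrads per temperature from a separate aliquot to check viability, remembering that the result applies only to complete asci.

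**3. How does she obtain and compare the distances?**

She should image undigested asci and retain those in which each marker segregates 2:2, since a spore that has lost fluorescence can look recombinant. She then classifies them as parental ditype (PD), nonparental ditype (NPD) or tetratype (T). The distance in centimorgans is 100 × (T/2 + 3 × NPD) / (PD + NPD + T).

She should calculate one distance per culture and report the difference between temperatures with its uncertainty, treating cultures as the replicates. A clear difference can be read in the ordinary way, as an effect of temperature under her culture conditions.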